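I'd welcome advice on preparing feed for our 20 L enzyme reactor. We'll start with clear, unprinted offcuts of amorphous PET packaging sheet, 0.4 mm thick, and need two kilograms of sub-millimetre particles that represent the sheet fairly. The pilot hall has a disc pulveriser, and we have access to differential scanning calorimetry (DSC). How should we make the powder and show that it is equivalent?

You need a machine to change the size of a glassy solid while leaving its internal state alone. Intense rubbing and shearing may not oblige, because they can leave chains less mobile even where no crystals form.

With PET pellets in laboratory mills, part of the easily hydrolysed mobile amorphous fraction can become a more resistant rigid amorphous fraction, probably owing to frictional heat. I suspect the same of sheet between your discs, but can't say how much. If so, a crystallinity check would approve the powder, and the reactor run would understate how recyclable your sheet is.

Define equivalence by both amorphous fractions as well as crystallinity. Keep intact sheet, pre-freeze the remainder in liquid nitrogen, and grind it cold, provided the pulveriser is rated for that. Sample early and late in the run, in case the discs warm up. After room-temperature drying, scan sheet and powders in triplicate at 10 °C/min. From the first heating, take the height of the heat-capacity step at the glass transition and divide by 0.405 J/(g·K). This gives the mobile fraction, and the rest of the noncrystalline material is rigid. Load the reactor only with powder whose three fractions agree with the sheet's within measurement uncertainty.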